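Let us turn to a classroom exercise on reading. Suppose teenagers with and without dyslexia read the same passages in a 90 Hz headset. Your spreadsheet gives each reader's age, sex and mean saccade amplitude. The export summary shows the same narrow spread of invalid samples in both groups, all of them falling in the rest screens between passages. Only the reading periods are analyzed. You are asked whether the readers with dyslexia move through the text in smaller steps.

A hasty answer would see a clinical group in a slow headset and blame any difference on poor tracking. That would be a mistake here.

Think about when that worry applies. At this rate a saccade lasts only a few samples, so a small hole in the record can shorten it or split it in two. If one group has more holes during the task, its saccades can look smaller. You would then need percent invalid samples in the model as a continuous term, even if the condition itself produced the holes.

Now look at where our invalid samples fall. They are all in the rest screens, and even there the groups match. Over the period we analyze, every reader's loss is zero. Nothing has been clipped, and there is nothing to adjust for.

So fit `amplitude ~ group + age + sex`, with one row per reader. Check the residuals as always, report the group coefficient with its confidence interval, and interpret it as your estimate of the difference in reading behavior.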